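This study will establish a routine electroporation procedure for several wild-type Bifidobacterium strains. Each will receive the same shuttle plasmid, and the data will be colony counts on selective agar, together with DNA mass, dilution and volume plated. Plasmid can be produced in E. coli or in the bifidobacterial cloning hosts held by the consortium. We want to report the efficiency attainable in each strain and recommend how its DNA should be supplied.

Plasmid source will be decided separately for each recipient strain, and results will not be pooled by species. Assigning one cloning host to a whole species could understate what its members can achieve. In B. longum DSM 20219, plasmid from a restriction-deficient derivative of B. longum NCIMB 8809 performs worse than unmethylated E. coli plasmid. The frequency of such penalties is unknown, so no relative will be presumed to give protection.

1. We will record the parent of every cloning host. A recipient whose own restriction-deficient derivative is available will receive plasmid from that derivative, with no source comparison required.

2. All other recipients will start with unmethylated plasmid from dam⁻ dcm⁻ E. coli. Where another host is proposed, it will be compared with this source and with ordinary E. coli, since neither E. coli source is established as superior.

3. Each comparison will use one batch of competent cells, equal amounts of the same gel-checked plasmid, and three electroporations per source. Pulse, recovery and selection will be identical. A no-DNA control will be included, and growth on it will require correcting the selection and repeating the run.

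4. Efficiency will be calculated as colonies × dilution factor × (recovery volume ÷ volume plated) ÷ micrograms of DNA. We will show every replicate and report empty plates as below the detection limit. Differences will be attributed to source without claiming a mechanism, because counts alone cannot separate methylation from preparation quality.

5. Where all sources are poor, we will test a small plasmid with the same replicon and marker before constructing a donor from that recipient. Colonies will validate the pulse, selection and replicon. Their absence will not be taken to exclude restriction.

6. For the remaining comparisons, we will recommend a source whose replicates stand clearly above the others. If the leading sources are indistinguishable, we will recommend the one easiest to prepare.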